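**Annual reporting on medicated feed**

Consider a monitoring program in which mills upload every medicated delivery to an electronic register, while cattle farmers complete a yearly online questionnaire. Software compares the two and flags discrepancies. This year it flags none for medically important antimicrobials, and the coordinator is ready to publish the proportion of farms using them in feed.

That proportion is a minimum. Premixes bought from veterinarians bypass the register and may also be left off questionnaires, so an overlooked farm triggers no flag. Perhaps half the purchasing farms can be missed, although evidence is too limited to justify a correction factor.

Collect prescriptions and sales records from every practice serving each farm. Trace each prescription to a mill delivery, a veterinary sale or no purchase. Count farms with a purchase or declared use in any source, listing unfilled prescriptions separately. Without those records, publish "at least N farms" and name the unchecked supply route.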